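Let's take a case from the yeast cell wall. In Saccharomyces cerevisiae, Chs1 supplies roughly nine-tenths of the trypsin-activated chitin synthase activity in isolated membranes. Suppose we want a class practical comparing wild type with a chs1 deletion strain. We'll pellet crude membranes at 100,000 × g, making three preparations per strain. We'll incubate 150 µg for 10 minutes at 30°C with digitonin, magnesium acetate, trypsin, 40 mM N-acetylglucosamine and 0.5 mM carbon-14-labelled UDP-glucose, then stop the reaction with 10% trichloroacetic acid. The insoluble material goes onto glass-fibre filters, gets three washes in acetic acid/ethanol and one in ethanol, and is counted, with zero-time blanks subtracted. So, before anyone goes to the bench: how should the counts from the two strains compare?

We should expect similar, probably low, counts from both strains, with no tenfold drop in the deletion strain. Chitin synthase uses UDP-N-acetylglucosamine, and we have put our label in UDP-glucose. The free N-acetylglucosamine stimulates the enzyme but cannot serve as its sugar donor, and our membranes won't convert the labelled glucose into the proper substrate.

Could the filters be catching something other than chitin? Here, essentially everything above the blank will be something else. Crude membranes contain β-1,3-glucan synthase and may bring down glycogen synthase, both of which use UDP-glucose. With trypsin present and no added GTP, glucan synthesis may be weak, but neither activity depends on Chs1. Zero-time blanks won't remove these counts, because they accumulate during the incubation.

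We need to substitute carbon-14-labelled UDP-N-acetylglucosamine, at about 1 mM, and stop the trypsin with soybean inhibitor before adding it. We should then see the deletion strain give roughly a tenth of the wild-type counts.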